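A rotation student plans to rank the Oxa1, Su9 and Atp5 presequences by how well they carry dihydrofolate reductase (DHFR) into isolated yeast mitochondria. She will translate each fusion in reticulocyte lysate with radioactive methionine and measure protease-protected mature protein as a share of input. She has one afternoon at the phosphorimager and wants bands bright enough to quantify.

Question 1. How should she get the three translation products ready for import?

She should leave all three untreated and add them straight from their lysate. The familiar way to brighten bands, ammonium sulfate precipitation followed by 8 M urea, lowers import of the Oxa1 and Su9 fusions and raises that of the Atp5 fusion. Oxa1's real lead over Atp5 disappears, so treating every tube alike does not make the ranking fair.

Question 2. How should she run the reactions?

She should use mitochondria that have Tom70 and Tom71, because Oxa1-DHFR imports less well without these receptors.

1. Prewarm 50 µg of mitochondria for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH.
2. Add lysate last, to 1% by volume. Oxa1-DHFR aggregates within ten minutes if it waits at 100-fold dilution at 30°C without mitochondria.
3. Stop after 5 or 15 minutes by tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
4. Digest with 100 µg/ml proteinase K for 30 minutes on ice, then add 2 mM PMSF.
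5. Run the samples beside input lanes and controls without membrane potential, and compare protected mature protein relative to input.

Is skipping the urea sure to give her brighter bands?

No. The Oxa1 and Su9 bands will be stronger, but the Atp5 band will be weaker than it could be. She accepts that because the gap is what she is measuring. Why the treatment harms the strong pair is unsettled, but her choice does not depend on the reason.

Question 3. What if she later wants only the greatest yield from a new fusion?

Presequence strength alone will not predict its response. She should split one translation and import equal inputs of untreated and denatured precursor side by side, at her intended time and temperature, with the same digestion and controls. She denatures only if that gives more protected mature protein.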